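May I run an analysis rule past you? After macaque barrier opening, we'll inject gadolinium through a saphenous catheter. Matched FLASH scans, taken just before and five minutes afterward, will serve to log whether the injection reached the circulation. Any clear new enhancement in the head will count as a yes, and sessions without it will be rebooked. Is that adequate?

Most people would ask whether the agent has already cleared, but five minutes is far too short for that.

Your rule does pool signal from two compartments, which misleads whenever the answer depends on which one holds the label. FLASH leaves blood bright, so someone outlining an opening from one scan can mistake vessels for leakage. For that job I'd use T1-SPACE, a blood-suppressing turbo spin echo, at TR 700 ms and TE about 6.4 ms, and verify its advantage locally because labs disagree about it.

You, however, are asking only whether the dose arrived. You may well confuse a vessel with a leak, but gadolinium in either must have travelled from the leg through the circulation. Both readings give the same correct yes. Keep FLASH and apply your rebooking rule without separating blood from tissue.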